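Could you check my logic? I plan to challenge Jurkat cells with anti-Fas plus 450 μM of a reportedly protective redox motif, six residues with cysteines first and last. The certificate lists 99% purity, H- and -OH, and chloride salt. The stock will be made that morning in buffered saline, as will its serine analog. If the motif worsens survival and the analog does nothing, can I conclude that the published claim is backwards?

Most people would ask about solvent toxicity first, but your stocks contain no organic solvent.

To contradict a result, though, you need to have tested the same substance, and all you've matched is the list of building blocks. In a small molecule, the groups left off that list make up much of the chemistry, particularly when they sit beside the reactive part.

H- and -OH mean that your cysteines are at free ends. The protective form of such a peptide may well be N-acetylated and C-amidated, even when its name shows only the residues. Left uncapped, it can severely damage lymphocytes. Peroxide from metal-catalyzed thiol oxidation is a plausible reason, although neither the mechanism nor the threshold is known. An uncapped serine analog can be harmless while its cysteine counterpart is toxic, so the pattern you describe is just what I'd expect even if the paper is entirely right. You could be disputing it with a different compound.

Compare your certificate with their methods, and reorder both peptide and analog with Ac- and -NH2. Reduce with dithiothreitol for 30 minutes at 37°C, and give every control the same carryover. Run the peptide alone from about 10 to 600 μM, with your present batch beside it, then add anti-Fas together with capped peptide at doses that leave at least 90% viability. Until that titration says otherwise, treat the uncapped batch as toxic at 450 μM.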